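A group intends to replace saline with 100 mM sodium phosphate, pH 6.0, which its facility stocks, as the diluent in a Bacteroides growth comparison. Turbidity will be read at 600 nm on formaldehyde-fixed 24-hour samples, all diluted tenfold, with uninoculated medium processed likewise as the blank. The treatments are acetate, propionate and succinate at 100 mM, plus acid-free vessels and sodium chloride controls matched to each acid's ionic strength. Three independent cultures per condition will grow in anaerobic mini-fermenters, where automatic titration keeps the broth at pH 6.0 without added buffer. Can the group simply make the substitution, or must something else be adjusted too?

Turbidity at 600 nm registers light scattered out of the beam by a diluted suspension, and the group wants it to represent the biomass reached in each fermenter. That requires the diluent to leave growth untouched, to preserve comparable scattering per unit biomass across treatments, and to contribute no background that escapes the blank.

The first link is secured by the order of operations. Phosphate meets the cells only after sampling, so it cannot feed them, buffer the broth or alter the acid stress. Culture pH is held by titration, and the sodium chloride controls address ionic strength during growth. Neither needs rematching to a solution that never enters the vessels.

The second link could fail if cells swelled or shrank differently on dilution. Sodium phosphate at this concentration and pH is somewhat less concentrated osmotically than physiological saline, and living Gram-negative cells can change their scattering after such a shift. These cells, however, are fixed, which stops active osmotic adjustment and greatly reduces that response. Tenfold dilution also brings the added acids down to about 10 mM, so every sample is read in much the same solution. Broth and diluent share a pH, leaving little reason for treatment-specific clumping. Any small common shift in scattering would apply to the controls too, and the comparison is being made within this experiment.

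The third link could fail through precipitation or absorbance. Phosphate can precipitate calcium and magnesium, but pH 6.0 and tenfold dilution of ordinary medium make that unlikely, and medium processed in the same way captures the shared background. Phosphate and the three acids do not absorb appreciably at 600 nm. Nor does phosphate carry an amine that would react with formaldehyde, and it is a routine vehicle for fixed cells.

Each link is thus supported by the design as described, and none depends on a property peculiar to saline. The group can simply make the substitution, using the stocked phosphate for all samples and blanks as planned, with nothing else adjusted.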